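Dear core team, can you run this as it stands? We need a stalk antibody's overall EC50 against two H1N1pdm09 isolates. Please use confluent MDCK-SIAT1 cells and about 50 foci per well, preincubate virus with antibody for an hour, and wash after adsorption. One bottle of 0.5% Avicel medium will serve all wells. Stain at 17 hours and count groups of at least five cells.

We suggest one change. A shared bottle means that treatment ends at the wash, although the objects being counted keep growing overnight. Any effect an inhibitor has on that growth then drops out of the measurement.

Your antibody would get a chance at entry but none at spread, which it probably hinders by binding HA on infected cells. Both EC50s could come back several times too high, even tenfold or more, though the evidence comes from a single antibody.

For stalk antibodies, the overlay can matter much more than the preincubation. Please send enough material for us to prepare a separate overlay for each of eight threefold dilutions, at full final concentration. We'll retain preincubation initially and add triplicate overlay-only wells. If the EC50s agree within replicate variation, later runs can have antibody in the overlay alone.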